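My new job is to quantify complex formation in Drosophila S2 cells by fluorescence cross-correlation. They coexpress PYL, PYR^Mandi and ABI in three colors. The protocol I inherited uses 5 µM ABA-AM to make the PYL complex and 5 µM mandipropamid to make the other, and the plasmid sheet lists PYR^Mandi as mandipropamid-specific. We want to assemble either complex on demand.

I should not trust that label. PYR^Mandi descends from an abscisic acid receptor, and 5 µM ABA-AM can make it bind ABI weakly even with PYL competing. Mandipropamid does not detectably activate PYL. I will test both ligands against both receptors, then titrate ABA-AM downward, scaling cross-correlation between same-day unlinked fluorophores (zero) and tandem fusions (100%). Near 200 nM, I expect unwanted binding below a tenth. That expectation rests on limited mammalian evidence, so I must confirm in fly cells that the leak is small and PYL still binds enough ABI.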